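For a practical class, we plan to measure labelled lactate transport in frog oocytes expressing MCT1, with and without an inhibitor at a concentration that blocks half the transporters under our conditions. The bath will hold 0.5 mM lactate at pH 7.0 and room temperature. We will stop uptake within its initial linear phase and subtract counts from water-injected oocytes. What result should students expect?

Best answer: Partly closing a pathway doesn't always reduce traffic in proportion, because concentrations on either side can shift and change the driving force. In glycolysing cells followed for hours, lactate can build up until export recovers, and acidification can separately depress production. That behaviour differs among labs and lines, so sustained output has to be checked against permeability and intracellular pH.

Those complications need time for the gradient to change, or a readout that depends on metabolism. You impose the gradient from the bath and stop during the initial linear phase, before uptake has appreciably altered it. Under those conditions, rate is proportional to the number of working transporters.

Run the class as planned. Subtract the background, divide by uptake time, and expect treated oocytes to show about half the control rate.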